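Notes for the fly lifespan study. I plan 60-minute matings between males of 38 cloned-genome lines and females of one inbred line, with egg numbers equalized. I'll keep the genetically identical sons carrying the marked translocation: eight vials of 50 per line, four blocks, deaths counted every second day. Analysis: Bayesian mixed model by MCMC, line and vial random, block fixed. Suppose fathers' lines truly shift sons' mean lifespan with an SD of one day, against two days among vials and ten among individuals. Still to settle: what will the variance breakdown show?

I'll trace the one-day effect from father to fitted variance. Males do not recombine, so sons carrying the marked translocation receive it and the Y from their father, while the cloned major chromosomes go to their siblings. Unbalanced embryos die, but that fraction should be similar across lines, so equal egg numbers should give similar larval densities. Short matings limit other paternal influences. The tiny fourth chromosome and the discarded siblings sharing the food could contribute to line differences, but these bear on the mechanism, and I have no reason to expect them to cancel the supposed effect.

Next, lifespan becomes a recorded death date. Counting every second day adds a rounding variance of about a third of a day squared, which is negligible against an individual variance of 100.

Then the model must separate lines from vials, and I wonder whether the line signal could be lost there. Taking eight vials per line in total, spread across the blocks, each line mean has an error variance of 4/8 plus 100/400, or 0.75. The true line variance is 1, so line means should vary about 2.3 times as much as noise alone predicts. With 38 lines, the line variance has a standard error of roughly 0.4. Noise would need to be about twice as large to make detection a toss-up, and a sensible weak prior should not hide the effect.

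I therefore expect variances near 1 for line, 4 for vial and 100 for individuals, or about 1%, 4% and 95% of the total after block effects. The line component will probably be distinguishable from zero, with a rough 95% interval of 0.3 to 2 days squared. Its small share is just what a real one-day paternal effect looks like amid this much individual variation, and the design should recover it.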